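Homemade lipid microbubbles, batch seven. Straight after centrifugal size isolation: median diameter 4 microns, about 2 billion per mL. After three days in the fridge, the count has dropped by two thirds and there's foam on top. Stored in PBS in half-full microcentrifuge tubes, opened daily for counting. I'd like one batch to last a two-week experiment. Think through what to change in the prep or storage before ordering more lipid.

My best bet is storage, since the bubbles look fine straight after isolation. They're fairly dilute, and each opening exchanges the headspace with air, so any perfluorocarbon escapes. The foam probably reflects coalescence, though a compact white layer that redisperses with gentle rolling is just normal creaming.

For batch eight, I'll concentrate to at least 10 billion per mL in cold, gas-saturated PBS and aliquot into small glass vials, one per experimental day plus spares. I'll fill the minimal headspace with the core gas, crimp on butyl stoppers and store upright at 4 °C, away from the freezing back wall. Each vial gets resuspended, counted and diluted just before use.

To test this cheaply, I'll split the batch between my current tubes, sealed dilute vials and sealed concentrated vials, then count and size on days 0, 3, 7 and 14. I'll accept under 20% loss with a steady diameter. Sampling must follow mixing immediately, because bubbles this size rise fast enough to fake a loss.

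If sealed concentrate still decays, I'll try 10 to 20% glycerol and check that the shell is about 90:10 DSPC to PEG lipid by moles. Failing that, I'll refrigerate the lipid suspension and make fresh bubbles every few days. The lipid order can wait.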